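Bark from a citrus shoot grafted onto a diseased rootstock can test positive for the greening bacterium while the shoot's leaves stay negative and its wood infects nothing. Bacteria probably keep arriving from below, and PCR counts them dead or alive, so a resistant shoot looks susceptible.

Now take a protein complex. Certain probes attach at a zinc site through a disulfide bond, which free thiols on another subunit can attack. The probe changes hands, and on your gel the partner is labelled while the real target looks faint. In both cases, we find where a signal came to rest and assume that it began there.

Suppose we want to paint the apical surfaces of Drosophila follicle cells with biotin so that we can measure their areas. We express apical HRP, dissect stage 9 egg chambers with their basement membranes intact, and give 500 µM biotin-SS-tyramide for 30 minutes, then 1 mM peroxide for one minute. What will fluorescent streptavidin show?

Our signal can also move before it settles. HRP is the source, like the rootstock, and it releases radicals that leave a lasting mark wherever they react. You couldn't deduce their destination from citrus, but in this tissue it is the basement membrane, probably because they saturate nearby targets and diffuse on to matrix rich in reactive residues. Expect the brightest surface to be several micrometres from the bait. We would outline the wrong side of the epithelium.

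Standard conditions overlabel this tissue, and clean no-enzyme and no-substrate controls won't warn you, since distant labelling needs both ingredients too. So try 50, 40, 20 and 10 µM substrate with the timing fixed, expecting a faithful pattern near 10 µM, or quench after 15 seconds. Co-stain bait and biotin, and accept a condition when their peaks coincide through the full tissue depth. Titrate again whenever you change the compartment or preparation.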